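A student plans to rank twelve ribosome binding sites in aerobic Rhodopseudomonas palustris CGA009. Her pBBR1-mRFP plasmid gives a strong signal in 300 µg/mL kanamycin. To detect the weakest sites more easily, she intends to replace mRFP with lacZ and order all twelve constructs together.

Question 1. Which marker should she order?

She should choose gentamicin resistance, selecting at 300 µg/mL. Kanamycin handles pBBR1-mRFP equally well, but with lacZ, or an RSF1010 origin, most cells may lack plasmid despite growing.

Question 2. How should she compare the drugs?

She should favor whichever stops wild type sooner and leaves no survivors after ten days on antibiotic-free plates.

Question 3. What must precede the full order?

She should pilot the real lacZ construct, because mRFP can hide failure. Marker copies divided by chromosomal dxs copies, measured by qPCR, should reach at least one.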